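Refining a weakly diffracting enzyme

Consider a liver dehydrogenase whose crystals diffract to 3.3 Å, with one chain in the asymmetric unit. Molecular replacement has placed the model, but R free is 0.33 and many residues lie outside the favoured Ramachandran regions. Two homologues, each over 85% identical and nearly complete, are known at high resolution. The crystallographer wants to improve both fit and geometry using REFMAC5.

Specify MAKE HYDROGEN NO whenever starting a REFMAC5 refinement at worse than 3 Å. Riding hydrogens appear cost-free because they are not independently refined, yet they typically worsen R free by about half a percentage point. This effect is unexplained, so confirm it with matched runs in your version.

Retain automatic X-ray weighting, which usually beats a small fixed weight. Apply ProSMART homologue restraints for 40 cycles, then replace them with jelly-body restraints (sigma 0.01) for another 20. Keeping the stages separate lets the model borrow good geometry before adjusting to the observations.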